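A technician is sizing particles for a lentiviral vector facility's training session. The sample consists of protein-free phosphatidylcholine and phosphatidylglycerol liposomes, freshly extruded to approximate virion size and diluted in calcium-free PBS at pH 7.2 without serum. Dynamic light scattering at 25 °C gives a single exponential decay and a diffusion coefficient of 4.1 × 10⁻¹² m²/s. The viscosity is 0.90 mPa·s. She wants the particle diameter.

Convert the diffusion coefficient directly into diameter. Brownian motion makes the scattered field's correlation decay at rate Dq², where q is the scattering vector's magnitude. Diffusion equals thermal energy divided by a sphere's drag coefficient, so D = kT/(3πηd). Rearranging gives d = kT/(3πηD), or about 120 nm.

VSV-G lentivirus in this buffer could form 400-500 nm clusters when serum is scarce, apparently through envelope glycans. These liposomes carry no envelope glycoprotein, so that cause is absent. She can report 120 nm as their hydrodynamic diameter without a serum titration.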